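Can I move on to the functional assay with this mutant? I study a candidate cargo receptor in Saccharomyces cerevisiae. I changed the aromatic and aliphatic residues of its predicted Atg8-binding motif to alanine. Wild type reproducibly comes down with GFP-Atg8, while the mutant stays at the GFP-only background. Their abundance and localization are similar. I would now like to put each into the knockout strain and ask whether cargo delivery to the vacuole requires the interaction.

Yes, go ahead with the mutant you have.

The time to distrust a double-alanine mutant is when it has been tested against just one of several ATG8 proteins in the cell. Human cells have six paralogs, and a mutant that loses LC3B can keep most of the others and work normally. There you would also build a short deletion of the core and its C-terminal flank, and test both mutants against all six.

Budding yeast, however, has a single Atg8, and you have already measured binding to it. No untested paralog can take over. A deletion would remove more of your receptor and add a risk of unrelated damage.

Introduce wild type, the mutant and empty vector into the knockout, preferably using the native promoter. Confirm comparable protein levels under your assay conditions, then measure cargo delivery in independent transformants. If only wild type rescues, that supports a requirement for Atg8 binding. If both rescue, the interaction detected by your pull-down is probably dispensable under those conditions.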